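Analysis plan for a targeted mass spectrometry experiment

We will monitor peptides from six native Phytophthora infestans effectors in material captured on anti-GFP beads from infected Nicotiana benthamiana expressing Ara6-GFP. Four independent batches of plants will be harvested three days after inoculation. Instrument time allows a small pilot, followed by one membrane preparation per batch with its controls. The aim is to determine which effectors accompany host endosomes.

With only one preparation measured per batch, the pellet placed on the beads determines what the instrument can find. Our primary input will be the 30,000 × g pellet. Effectors tend to co-purify mainly from it, probably because it holds larger endosomal compartments. Using only the conventional 100,000 × g vesicle pellet would risk false negatives.

Detergent-free homogenates will be cleared of debris and spun at 30,000 × g. The pellet will be resuspended without detergent and immunopurified.

Because evidence for this preference is sparse and gives no fold difference, the pilot will also capture from the subsequent 100,000 × g pellet. For equal tissue masses, we will calculate each effector's summed eluate peptide area, and that area divided by the bait's. We will change fractions only on these measures. Abundance in crude pellets will not count, since it may include pathogen vesicles.

Eluates must lack an extracellular control protein and be cleared of endoplasmic reticulum, Golgi and chloroplast markers. Hits will be reported as associated with Ara6 compartments, without claiming enclosure.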